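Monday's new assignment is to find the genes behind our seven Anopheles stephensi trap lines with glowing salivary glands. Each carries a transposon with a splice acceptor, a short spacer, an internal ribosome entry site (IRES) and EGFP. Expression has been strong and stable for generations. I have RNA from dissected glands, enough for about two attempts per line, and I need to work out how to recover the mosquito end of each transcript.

Most people would first prime in the spacer, sparing reverse transcriptase the folded IRES. But if a cryptic acceptor beside EGFP takes over, both regions are spliced out. My glowing glands would yield nothing, or a rare isoform that flatters the design. I cannot tell from the limited evidence whether our cassette does this. I will nest all my 5' RACE primers, including the reverse transcription primer, inside early EGFP coding sequence. Then I will sequence every product, however small, and locate the junction where the upstream sequence actually stops matching our construct.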